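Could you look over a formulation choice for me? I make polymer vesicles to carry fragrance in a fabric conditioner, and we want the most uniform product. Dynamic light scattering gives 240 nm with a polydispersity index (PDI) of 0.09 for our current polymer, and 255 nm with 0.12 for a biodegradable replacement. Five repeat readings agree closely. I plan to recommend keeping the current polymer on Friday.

Your decision rests on a PDI gap of just 0.03, which could point the wrong way. The index responds strongly to traces of aggregate and weakly to small particles, so even 0.09 does not establish uniformity. Your repeats demonstrate precision only.

Start with transmission electron microscopy of both products, looking for spheres among the vesicles and for widely varying sizes.

Next, obtain small-angle X-ray scattering at roughly 1% w/w. Reach below q = π/R, where R is the mid-membrane radius, which for you means comfortably below 0.025 nm⁻¹. Provided the vesicles are separate and single-walled, fit independent Gaussian distributions of radius and membrane thickness, including instrumental smearing. Choose on the radius standard deviation divided by its mean. Around 15% is relatively narrow and around 30% is broad, although these guides may not transfer exactly to your polymers.

If X-rays are unavailable, size several hundred vesicles per product, ideally by cryogenic electron microscopy. If Friday comes first, present the z-averages and PDIs and say that the ranking is still open.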